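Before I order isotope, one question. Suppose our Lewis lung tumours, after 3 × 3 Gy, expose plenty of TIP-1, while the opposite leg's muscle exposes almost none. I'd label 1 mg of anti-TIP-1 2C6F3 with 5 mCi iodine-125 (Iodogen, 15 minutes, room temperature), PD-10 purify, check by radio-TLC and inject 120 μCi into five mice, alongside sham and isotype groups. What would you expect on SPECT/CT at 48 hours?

I'd expect clear uptake in the irradiated tumours, little in the opposite leg, and weaker tumour signal in the sham and isotype groups. Some blood pool will remain at 48 hours, and free iodide may show in the thyroid.

Could iodination spoil the binding site? Well, 5 mCi is roughly 2.3 nmol of iodine against 6.7 nmol of IgG, so most labelled molecules carry just one atom, on one of dozens of tyrosines. Iodogen is also mild under those conditions. Losing both binding arms would take an unusually vulnerable antibody, and nothing here suggests one. The isotype group will show how much uptake is just leaky vessels. I'd order the isotope.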